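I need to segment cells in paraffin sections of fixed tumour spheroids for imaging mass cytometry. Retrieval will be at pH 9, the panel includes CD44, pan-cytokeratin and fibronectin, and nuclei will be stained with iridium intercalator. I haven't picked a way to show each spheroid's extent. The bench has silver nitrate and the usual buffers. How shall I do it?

Any extra counterstain would have to share the section with my nuclear stain. Well-spaced masses are no guarantee of compatibility, since two stains can precipitate in one place and both report something that isn't tissue.

If silver did that with iridium, my software could take the deposits for nuclei and draw imaginary cells around them.

And silver nitrate after an iridium intercalator can indeed make flakes of both metals, even at 10 µM. The cause is unresolved, and dropping the silver channel afterward leaves the nuclear artifact. So the silver stays on the shelf. I'll rescale CD44, pan-cytokeratin and fibronectin, setting each channel's 0.5th percentile to zero and its 99.5th to one, and clip anything beyond. Then I'll average those that stain well and pair that image with iridium for segmentation.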